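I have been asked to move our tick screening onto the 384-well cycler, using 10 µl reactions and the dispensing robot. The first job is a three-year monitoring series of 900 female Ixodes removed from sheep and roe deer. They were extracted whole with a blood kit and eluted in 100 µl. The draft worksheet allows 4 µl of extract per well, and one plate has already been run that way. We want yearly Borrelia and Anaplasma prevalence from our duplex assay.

My first concern is that 4 µl makes up 40% of the well, equivalent to 10 µl in 25 µl. These ticks were attached to animals, so their extracts may inhibit at that proportion despite the kit, even if the ticks were flat. Looking for late curves will not help me. Affected reactions tend to fail completely while the rest give normal Cq values, and one target can disappear while the other survives. I would be recording infected ticks as negative.

The starting recipe should be about 2 µl per 25 µl, which scales to 0.8 µl here. The evidence is narrow and laboratories disagree, so I need to test it with our chemistry.

1. I will plan duplicate wells with 0.8 µl of undiluted extract, after checking that the robot delivers this accurately.
2. I will choose 48 negative extracts covering both hosts and every feeding stage. Unfed colony ticks cannot stand in for them.
3. I will spike both targets into the master mix at 10,000 copies each per reaction. Every extract gets tested at 0.8, 2 and 4 µl, beside a spike-only control.
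4. I will count outright failures separately for each target and also inspect Cq. I will accept only a volume with no failures, going lower if needed. Zero in 48 puts the upper 95% limit near 3/48, or 6%.
5. I will repeat the first plate's negatives at the accepted volume. Failure rates among selected negatives would overstate the problem, so I cannot use them as correction factors.

Then there is sensitivity. Detection is at best 1 − exp(−Nv/V), for N copies in eluate volume V and total tested volume v. With 100 copies in 100 µl, two 0.8 µl wells detect about 80%, and five detect about 98%. I will budget for five wells per tick.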